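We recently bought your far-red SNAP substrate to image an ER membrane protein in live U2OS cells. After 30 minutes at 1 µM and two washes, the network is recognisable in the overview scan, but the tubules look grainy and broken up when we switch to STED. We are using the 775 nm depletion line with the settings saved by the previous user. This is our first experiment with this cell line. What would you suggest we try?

The most likely cause is too few photons, because the saved settings may apply too much depletion for live ER. Start with the 775 nm power at about a quarter of its current value, using 640 nm excitation, 30 to 40 nm pixels, roughly 10 µs dwell time and two or three line accumulations. Use 2D STED with the gate opening at about 0.5 to 1 ns, then raise depletion only while the tubules remain continuous.

To identify the limitation, take confocal images immediately before and after one STED frame. If the second is much dimmer, you are bleaching the dye, so reduce excitation and depletion. If tubules have shifted, movement is breaking them up, so crop to a few micrometres of flat cell periphery and aim for under a second per frame.

If the first image is already dim, try labelling for 60 minutes at 1 to 3 µM, followed by a 30 minute washout, and image in phenol red-free medium on #1.5 glass. Adding 10 µM verapamil can help if the cells pump out dye. If neither helps, expression is probably limiting, so choose brighter cells with normal ER morphology. If labelling is still too sparse for STED, consider testing a HaloTag fusion with a silicon rhodamine Halo ligand, which often labels more densely than SNAP.

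Should bright, reproducible patches remain, your protein may really be clustered. Comparing it with SNAP-Sec61β, which normally outlines continuous tubules, will help you decide.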